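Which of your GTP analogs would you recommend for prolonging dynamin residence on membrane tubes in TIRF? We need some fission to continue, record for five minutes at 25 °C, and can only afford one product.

I would buy GTPγS and mix it with your GTP. Dynamin hydrolyzes it slowly, so a mixture should prolong residence while allowing some fission, although the ratio needs testing on your tubes.

- Start with 0.5 µM dynamin and 1 mM total nucleotide, with at least 2 mM magnesium.
- Compare 0, 10, 25 and 50 percent GTPγS, and choose the lowest fraction that lengthens residence while still giving cuts within five minutes.
- Image every one to two seconds with an oxygen scavenger, so bleaching does not hide the effect.

GMPPCP or GMPPNP would be better if you mainly wanted stable scaffolds, since either alone largely blocks fission. Freeze GTPγS in single-use aliquots because it degrades to GDP. Before ordering, try lowering GTP to 10 to 50 µM, which may slow fission enough for free.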